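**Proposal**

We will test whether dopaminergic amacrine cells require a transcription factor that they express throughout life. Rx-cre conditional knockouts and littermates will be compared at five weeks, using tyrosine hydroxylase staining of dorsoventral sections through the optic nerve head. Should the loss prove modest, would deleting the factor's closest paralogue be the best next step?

**Review**

The proposal infers deletion in each cell from the mouse's genotype. Wherever a tool reaches only part of a population, the remainder preserves function. DNA electroporated from the adult brain ventricle, for instance, labels almost no sphere-forming stem cells, probably because it favours the lining. Here, progenitors missed by Cre would yield normal neurons, mimicking redundancy and prompting needless crosses.

Rx-cre can delete completely in nasal retina while leaving the dorsoventral plane mosaic, although this needs confirming in your colony. Before breeding, mark orientation and side at collection, and map the target protein in wholemounts. Count these sparse cells across the entire retina, reporting the nasal quadrant separately, and co-stain them for the factor. Pursue the paralogue only if survivors lack it.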